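A virologist would naturally assume that a host response needs viral replication if both polymerase inhibitors and polymerase deletion abolish it. For the rise in transfer RNA during herpes simplex infection, that is wrong. The treatments possibly agree because each also sharply reduces viral RNA.

A microscopist might equally trust two markers of DNA breaks that vanish together. Yet in some non-dividing repair mutants the breaks remain, possibly because the pathway that produces both signals falters. Both researchers have counted linked observations as separate evidence.

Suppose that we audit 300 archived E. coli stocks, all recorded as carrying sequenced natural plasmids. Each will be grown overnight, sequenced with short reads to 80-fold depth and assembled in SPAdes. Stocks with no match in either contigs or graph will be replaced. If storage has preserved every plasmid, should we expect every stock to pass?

Contigs and graph are linked as the two markers are, here through the assembler's simplification, so good stocks could fail both searches and be thrown out. Expect some to do so. SPAdes can lose entire plasmids that the reads could reconstruct, possibly while cleaning out unusual coverage. A few percent is a rough guide, though a particular plasmid may differ greatly. Check the reads before condemning any stock.

1. Map trimmed reads to the expected plasmid and the stock's assembly together.
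2. Pass stocks with nearly complete plasmid coverage at a relative depth matching confirmed carriers.
3. Test ambiguous extracts by PCR.
4. Where plasmid-specific coverage is lacking, record "not detected in the reads", noting that loss during culture, extraction or library preparation remains possible.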